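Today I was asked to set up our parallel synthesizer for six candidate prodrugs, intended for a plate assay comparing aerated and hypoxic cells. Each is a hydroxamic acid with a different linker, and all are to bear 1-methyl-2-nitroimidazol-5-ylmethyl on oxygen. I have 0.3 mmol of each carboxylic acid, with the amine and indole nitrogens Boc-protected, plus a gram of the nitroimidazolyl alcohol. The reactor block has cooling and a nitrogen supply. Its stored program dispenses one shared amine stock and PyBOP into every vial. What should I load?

The stored program is tempting, but my shared stock would be O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine. That compound is unstable, so all six vials would depend on a bad reagent. Its rate and mechanism of decay are not established, which leaves me no grounds to trust a chilled reservoir or fast dispensing. I will build six hydroxamic acids and make the chloride my shared reagent. With the other nitrogens protected, alkylation should go mainly on oxygen.

First, each acid gets 1.5 equivalents of carbonyldiimidazole in dry THF for an hour at room temperature, followed by 2 equivalents of hydroxylamine hydrochloride for 18 hours. I will isolate and dry the products, budgeting for 50–65%.

Meanwhile, I will convert the alcohol to its chloride in the hood, treating it as a potent alkylator.

For the key step, each hydroxamic acid sits with sodium hydride in dry DMF at −5 °C for 20 minutes. The chloride goes in, the block drifts to room temperature, and stirring continues for 18 hours. I will begin with 1.0–1.1 equivalents of each reagent and hope for 70–85%. Sodium hydride in DMF can run away, so I will disable the heater and keep the vials small and vented to the nitrogen line.

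Those yields rest on one cinnamic scaffold, and this base may not be the best, so every linker gets its own pilot. A gain of 139 Da means one alkylation. A gain of 278 Da tells me to cut back base and chloride.

Last comes about an hour in trifluoroacetic acid, triisopropylsilane and dichloromethane, then reversed-phase HPLC. That should return 50–60%, or around 20–30% overall.

The mass detector cannot tell N-alkyl from O-alkyl, so each compound needs an oxygen-bound methylene in its carbon spectrum and a negative ferric chloride test. I will also look for free drug by HPLC, since traces would blunt the assay's oxygen dependence.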